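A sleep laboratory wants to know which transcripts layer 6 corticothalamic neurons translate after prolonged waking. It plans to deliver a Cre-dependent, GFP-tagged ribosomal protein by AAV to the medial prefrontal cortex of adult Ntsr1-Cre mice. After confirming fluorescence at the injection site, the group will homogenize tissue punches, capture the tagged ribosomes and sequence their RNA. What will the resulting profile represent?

The profile averages the tagged cells, weighted by the RNA each contributes. Homogenizing erases their positions, and a glowing injection site does not identify them, so their identity must come from sections.

Here that identity is inconsistent across laboratories. A line listed as GN209 has yielded mainly layer 6 corticothalamic neurons. GN220 has yielded accumbens-projecting layer 5a neurons and no layer 6, perhaps reflecting the gene's use by another cell class in this region. Pedigree need not be the deciding difference, so record the founder and then examine the colony.

Inject two or three mice with an axon-filling Cre-dependent reporter throughout the deep prefrontal layers, using motor cortex as a positive control. Immunolabel the reporter together with calbindin (2/3), Ctip2 (5b and 6) and FoxP2 (6). Calculate the fraction of labeled cells in layer 6, and inspect accumbens and mediodorsal thalamus. An empty target warrants reinjection if fewer than about 100 cells are labeled.

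Sequence from this colony if labeling is chiefly layer 6 and thalamic. If it misses layer 6, validate FoxP2-Cre likewise and collect punches from those mice.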